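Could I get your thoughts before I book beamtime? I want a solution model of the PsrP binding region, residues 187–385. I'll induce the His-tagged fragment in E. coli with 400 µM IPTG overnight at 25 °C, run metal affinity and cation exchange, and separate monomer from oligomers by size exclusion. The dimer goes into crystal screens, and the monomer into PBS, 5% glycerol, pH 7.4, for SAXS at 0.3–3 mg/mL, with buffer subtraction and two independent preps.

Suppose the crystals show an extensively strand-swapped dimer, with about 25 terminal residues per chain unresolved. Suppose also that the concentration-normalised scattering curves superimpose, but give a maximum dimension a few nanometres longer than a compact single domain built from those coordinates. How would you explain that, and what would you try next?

Your compact model omits about 25 residues, plus the tag if it wasn't counted, but SAXS sees them whether they are ordered or not. A disordered stretch that long spans roughly 3–4 nm, so even divided between the termini it can supply the extra length.

The main alternative is that your purified monomer re-forms dimers. However, an appreciable reversible association would raise Rg and I(0)/c across your tenfold concentration range, and your curves superimpose. Extensive strand swapping also usually requires substantial unfolding, so exchange should be slow in PBS. A fixed fraction of carried-over dimer would survive dilution, but should be small after size exclusion. You can check it against the expected mass of roughly 22–24 kDa and by reinjecting an aged aliquot.

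The swapped strands might instead hang open in the monomer, but that would expose much of its core. They more likely fold back into their own domain, so build your model from one complete domain, using the appropriate parts of both chains and reconnecting the hinge.

I would read this as a folded monomer with flexible termini and book the beamtime. Add the missing residues and tag, hold the core rigid, and fit an ensemble with EOM or a similar method, comparing it with the bare core and a monomer–dimer mixture. Expect a compact main peak in P(r) with a low, extended tail, and a dimensionless Kratky plot showing modest flexibility. If you want direct confirmation, trim the unresolved termini, which should bring the maximum dimension close to that of the compact model.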